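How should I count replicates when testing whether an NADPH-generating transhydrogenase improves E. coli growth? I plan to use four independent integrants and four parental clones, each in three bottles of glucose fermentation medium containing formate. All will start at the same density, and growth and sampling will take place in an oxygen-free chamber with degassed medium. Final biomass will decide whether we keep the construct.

Unequal inocula often spoil such comparisons, but yours are matched. A subtler issue is judging by one net outcome, since a modification's side effects can offset its benefit. With aerobic growth on formate, an added NADPH source can raise reactive oxygen species enough to do this. Labs disagree on how generally that occurs, so anyone growing cells in air should check both strains with and without antioxidant, doubling the groups.

That damage requires oxygen to accept stray electrons, however, and your cultures have none. Your two groups are sufficient.

Average the three bottles for each clone, giving four biological replicates per strain. Compare log final biomass, and report the engineered-to-parent ratio with its confidence interval. If the interval excludes a worthwhile gain, you can drop the construct for this fermentation without an antioxidant series.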